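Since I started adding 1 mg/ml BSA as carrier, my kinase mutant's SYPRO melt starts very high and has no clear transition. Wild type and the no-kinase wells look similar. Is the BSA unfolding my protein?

No, the BSA is almost certainly just swamping your signal. Albumin has hydrophobic pockets that bind SYPRO Orange even when it is folded, so fluorescence starts high and hides the kinase transition. Your no-kinase wells are the giveaway, since they produce the same trace with no kinase there to unfold.

Leave the BSA out of the melt, including the buffer used for the last dilutions. A good starting point is 2 to 5 µM kinase with 5× dye in 20 µl, ramping from 25 to 95°C at about 1°C per minute. On the next plate, run wild type and mutant with and without BSA, plus buffer and dye alone. You should get a low starting baseline and a clear transition back in the BSA-free kinase wells. I wouldn't try to rescue the existing curves by subtraction, because the background is large and BSA competes for the dye.

If you added the carrier to stop losses on plastic, use low-binding tubes and tips, keep the kinase concentrated and dilute it just before the run. Around 5% glycerol and 150 to 300 mM NaCl may help if solubility is the problem. Avoid substituting Tween or Triton, which can also give a high background with this dye. If BSA is already in your stocks, use a carrier-free aliquot or recapture the kinase by its tag, as desalting won't remove it.

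Should the buffer-only wells still read high, look for detergent in the buffer. If only the mutant stays high without BSA, it may be partly unfolded or aggregated in its own right, so spin it hard and check it by size exclusion before repeating.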